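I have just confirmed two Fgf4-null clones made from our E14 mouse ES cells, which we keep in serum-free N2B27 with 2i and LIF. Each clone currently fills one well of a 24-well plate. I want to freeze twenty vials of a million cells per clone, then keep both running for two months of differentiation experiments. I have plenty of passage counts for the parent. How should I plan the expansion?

The detail that stands out is two months without either FGF4 or serum. Null lines can proliferate far more slowly under those conditions, even though 2i already inhibits MEK, so your parental counts could badly overpredict the harvest.

Move both clones now onto fibronectin in 2i+LIF plus 10% fetal bovine serum. Leave the other supplements at 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF. Withdraw serum a day or more before each differentiation, because it brings signals of its own. Your E14 stock can stay as it is, although a serum-matched flask makes a better control.

Size the bank from each clone's recent counts. If it multiplies F-fold per passage, seed at least 20 million/F^k cells with k passages remaining, and split no more thinly than 1:F.

The slowdown is a practical observation from a single lab, with no established onset. Plot cumulative doublings, and if a clone lags, compare sister wells with and without serum before discarding it.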